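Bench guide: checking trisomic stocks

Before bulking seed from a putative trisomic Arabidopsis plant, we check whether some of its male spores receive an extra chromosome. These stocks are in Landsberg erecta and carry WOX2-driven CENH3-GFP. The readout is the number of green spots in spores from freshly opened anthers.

1. Compare reporter and nontransgenic bud series at identical settings. The timing below comes from Columbia, and labs report mixed results, so verify it.
2. Pass over meiocytes, tetrads and young spores. They lack reporter signal, and their autofluorescent green dot imitates a centromere until the mid-uninucleate stage.
3. Count through whole nuclei of enlarged, vacuolate, late uninucleate spores. By then the false dot has gone, the reporter is visible and the single nucleus remains decondensed.
4. Exclude cells with doublets, because mitosis can inflate the count.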